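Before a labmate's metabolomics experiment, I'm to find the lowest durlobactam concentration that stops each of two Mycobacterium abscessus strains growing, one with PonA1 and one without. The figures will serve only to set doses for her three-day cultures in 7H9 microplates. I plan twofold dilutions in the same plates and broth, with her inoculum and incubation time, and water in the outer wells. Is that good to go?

Evaporation at the edges is the familiar worry, and the water-filled border takes care of it.

I pause over measuring this pair in one format, since strains can match under one growth condition and diverge under another. For unknown reasons, PonA1 loss can raise the durlobactam MIC more than sixteenfold on agar while hardly moving it in broth. Anyone inferring from broth that the mutant had no resistance would be wrong.

That inference isn't being made here. She needs to know what stops growth in her liquid cultures, and I'm measuring precisely that. The mutant may well be highly resistant on agar, but that can't change the dose that works in her wells.

I'll run it as planned, read the lowest concentration without visible growth at three days, and hand her each strain's broth value.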